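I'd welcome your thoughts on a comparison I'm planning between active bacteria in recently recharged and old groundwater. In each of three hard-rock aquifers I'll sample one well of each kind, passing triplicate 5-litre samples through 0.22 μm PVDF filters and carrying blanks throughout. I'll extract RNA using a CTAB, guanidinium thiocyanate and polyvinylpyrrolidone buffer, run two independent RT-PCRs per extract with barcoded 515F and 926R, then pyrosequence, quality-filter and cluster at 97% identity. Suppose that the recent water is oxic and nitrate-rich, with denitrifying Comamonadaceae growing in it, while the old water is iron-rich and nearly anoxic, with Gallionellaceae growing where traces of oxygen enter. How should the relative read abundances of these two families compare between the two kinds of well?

My first thought is about what the reads will represent. Ribosomal RNA reflects both cell numbers and ribosomes per cell, so a growing population should be well represented. Both families are amplified well by 515F and 926R, are Gram-negative cells that this buffer should lyse readily, and are easily distinguished at 97% identity.

I do wonder about genomic DNA, since no DNase step is mentioned and the same primers would amplify it, bringing in dormant or dead cells. But a growing cell holds thousands of ribosomes against a handful of 16S gene copies, so RNA templates should dominate even with inefficient reverse transcription. To erase the contrast, there would have to be a large stock of DNA from each family in precisely the water where it isn't growing. I see no reason for that, and most carried-over DNA should point the same way as the RNA. DNase treatment and a no-RT control would support calling the profiles active, but I wouldn't expect them to change the pattern.

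I also consider the iron. Oxides forming on the old-water filters could bind RNA and reduce yield. That would mostly affect all taxa together, though, and it would take severe, selective loss of Gallionellaceae to hide their enrichment. With prompt filtration, and blanks to reveal contamination in weak extracts, that seems unlikely.

So I expect Comamonadaceae to make up a larger share of reads in the recently recharged wells, and Gallionellaceae a larger share in the old, iron-rich wells, with the same direction in each aquifer. Gallionellaceae should be scarce in oxic recent water, where little ferrous iron is available, and their share in old water should vary with how much oxygen enters. Comamonadaceae may persist there at lower levels, as the family is metabolically versatile.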